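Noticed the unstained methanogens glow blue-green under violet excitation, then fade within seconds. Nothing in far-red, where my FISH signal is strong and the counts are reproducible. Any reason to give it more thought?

No, that's almost certainly coenzyme F420, an electron carrier abundant in many methanogens. Its oxidised form absorbs near 420 nm, emits blue-green light around 470 nm, and bleaches quickly under the microscope, just as you describe. It won't contribute to your far-red channel, so carry on with your counts.

It would only matter if you added a blue or cyan label, such as DAPI. In that case, check an unstained sample at the same settings, and capture the far-red image first, since violet light can also bleach your FISH dye.

The glow is a handy quick check on a culture: focus in transmitted light, move to a fresh field and capture the first exposure. Just keep using FISH for the numbers, because F420 brightness varies with species and condition, and some methanogens, notably Methanothrix, are very dim.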